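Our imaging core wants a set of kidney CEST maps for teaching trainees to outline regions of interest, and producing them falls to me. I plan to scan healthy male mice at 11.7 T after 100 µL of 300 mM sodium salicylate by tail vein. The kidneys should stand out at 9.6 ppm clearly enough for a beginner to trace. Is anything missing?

These maps need bright kidneys, and nothing requires the salicylate to be injected as salicylate. With these mice, this field and this dose, the sodium salt gives only about a third of the contrast of aspirin DL-lysine, even though aspirin itself is silent.

I should inject 100 µL of 300 mM aspirin DL-lysine and watch for toxicity, since about 240 mg/kg of aspirin is a large dose of unproven tolerability. I will image at ±9.6 ppm with 3-second, 6 µT saturation for about 70 minutes, subtract the pre-injection asymmetry, and smooth over roughly 20 images. The teaching maps will come from the peak at 30–40 minutes, when muscle should still be flat.

Why would a silent precursor do better? The cause isn't known. Perhaps aspirin converts quickly and enters tissue more easily because albumin holds it less tightly. Or the lysine might alter renal salicylate handling, pH or water relaxation. Both possibilities lead to the same bottle, so I will make the teaching set with aspirin DL-lysine.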